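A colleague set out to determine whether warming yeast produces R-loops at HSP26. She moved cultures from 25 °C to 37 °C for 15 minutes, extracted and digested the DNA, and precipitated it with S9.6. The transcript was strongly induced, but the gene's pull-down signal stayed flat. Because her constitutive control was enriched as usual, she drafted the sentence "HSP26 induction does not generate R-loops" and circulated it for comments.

The sentence goes beyond the data. Her assay, DRIP, can overlook hybrids at suddenly activated genes, most likely because they are lost from unfixed DNA during preparation. Her control shows only that hybrids at another locus survived. She should crosslink tagged RNase H1 to chromatin in the warm culture and precipitate that (R-ChIP).

1. Maintain strains carrying tet-off FLAG-tagged yeast RNase H1 or empty vector in 5 µg/mL doxycycline. Remove it 16 hours before harvest.
2. Grow both at 25 °C to OD600 0.5 and keep unshifted portions. Mix the rest with an equal volume of 49 °C medium and hold at 37 °C for 15 minutes.
3. **Fix before pelleting, which matters most.** Treat 20 OD units at culture temperature for 10 minutes with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, spin for five minutes at 2,500 × g and keep 2% of the supernatant as input.
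5. Bind the remainder to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
7. Elute for 10 minutes at 65 °C in TE with 1% SDS. Give eluates and inputs proteinase K and 250 mM NaCl, incubate for an hour at 42 °C and 30 minutes at 65 °C, and purify.
8. Run qPCR for the HSP26 gene body and an intergenic site. Estimate percent input as 2 × 2^(Ct_input − Ct_IP). Don't normalize to constitutive genes, because heat can repress them.

Enrichment should climb with heat and surpass both the intergenic site and the heated empty-vector strain, which reveals spurious signal from intense transcription. Occupancy is indirect, and excess active enzyme can remove some hybrids. For corroboration, she can ask whether a linked phenotype intensifies in a THO mutant and fades with RNase H1 overexpression. Support for the advantage over DRIP is still slim, so she should report both assays together.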